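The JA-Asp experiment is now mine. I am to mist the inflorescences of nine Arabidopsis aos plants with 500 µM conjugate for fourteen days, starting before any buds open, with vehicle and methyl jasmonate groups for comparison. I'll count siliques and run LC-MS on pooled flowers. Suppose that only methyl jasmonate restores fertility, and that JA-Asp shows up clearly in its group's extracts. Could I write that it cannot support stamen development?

What bothers me is the distance between where I put the dose and where it must work. There is a living wrapper in between, and a target that never gets exposed looks exactly like one that doesn't respond. I remember this from implanted catheter pieces. A useful antibiotic can appear powerless against bacteria in an unopened tube, probably because host tissue stops up the bore.

My tube would be the unopened bud, with the anthers inside. Any error would run towards calling JA-Asp inactive. Would the extracts protect me? No, because grinding flowers mixes residue on sepals with whatever reached the anthers, and tells me nothing about when it arrived. Finding metabolites would be no better.

Nor does the positive control help. Methyl jasmonate is known to rescue consistently, yet sprayed jasmonic acid seldom does and JA-Ile almost never, probably for lack of entry. This assay would reject the natural hormone, so I could write only "inconclusive".

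I'll first pilot 500 µM JA-Ile on six plants. If it fails, as I expect, I'll try introducing it into buds, with no guarantee of success. JA-Asp waits until I can give it by a route that makes JA-Ile rescue reproducibly.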